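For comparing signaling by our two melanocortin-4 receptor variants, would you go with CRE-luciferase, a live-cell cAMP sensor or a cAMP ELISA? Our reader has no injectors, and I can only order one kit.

I'd order the live-cell sensor, such as GloSensor, provided your order covers both plasmid and substrate. You don't need injectors, because MC4R cAMP responses develop over minutes and a multichannel pipette is fast enough. It also amplifies less than CRE-luciferase, so partial defects are less easily hidden.

1. Cotransfect HEK293 cells in white 96-well plates with about 50 ng sensor and 1 to 10 ng receptor per well. Try several receptor doses, since overexpression masks defects.
2. The next day, equilibrate with substrate in CO2-independent medium for two hours at room temperature. Keep the temperature steady, as it affects the signal.
3. Read a baseline, add alpha-MSH from a prepared dilution plate (10 pM to 10 µM final, with 0.1% BSA to limit sticking), and read every minute or two for 30 minutes.
4. Include wild type, empty vector and 10 µM forskolin on each plate, and compare EC50 and maximum across three independent days. Keep the raw baselines, because MC4R is constitutively active and fold change can hide basal differences.

CRE-luciferase is the better choice if cost dominates or you need to detect very weak signaling, with a four to six hour stimulation. I'd choose ELISA only if your reader lacks luminescence, since full curves become laborious and expensive. Normal cAMP would still leave altered arrestin recruitment or Gq signaling possible.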